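Calibrated filaments are meant to tell us how hard a touch must be before a rat withdraws. A set for paws may end at 15 grams, but the chin of a feeding rat often needs more. Use the paw set there, and a chin that feels perfectly well seems numb. Any test that stops too low confuses being hard to trigger with being unresponsive.

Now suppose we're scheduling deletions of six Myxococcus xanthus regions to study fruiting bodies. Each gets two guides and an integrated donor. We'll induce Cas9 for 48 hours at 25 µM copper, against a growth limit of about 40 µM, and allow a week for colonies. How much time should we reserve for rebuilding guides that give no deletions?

Look at what sends a guide back for rebuilding: silence at one modest input. Our copper dose is the last filament in the box, and a weak guide is the chin. It probably needs more Cas9, so we could spend weeks replacing something usable.

Can we press harder, when Cas9 is toxic? We can, briefly. These cells survive several times the growth-stopping dose for about a generation, and some silent guides may then deliver.

So put roughly ten days for retesting ahead of any cloning. Allow two days of uninduced growth, a wash, four hours at 200 µM copper, and five to seven days on inducer-free plates. Then add time to screen about 300 colonies per guide, and rebuild only where you still have no deletion.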